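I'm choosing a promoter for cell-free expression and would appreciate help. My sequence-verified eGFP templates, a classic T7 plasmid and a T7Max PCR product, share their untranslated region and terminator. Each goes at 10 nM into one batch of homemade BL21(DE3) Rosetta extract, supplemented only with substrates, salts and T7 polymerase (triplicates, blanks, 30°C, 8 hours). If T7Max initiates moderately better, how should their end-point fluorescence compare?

With matched untranslated regions, terminators and molar concentrations, better initiation would normally give somewhat more eGFP, provided translation isn't saturated. However, your templates also differ in having free DNA ends, which matters if the extract contains active exonuclease.

Yours should. BL21(DE3) Rosetta retains RecBCD, which rapidly digests linear double-stranded DNA while sparing circular plasmid, and none of your supplements inhibits it. An unprotected PCR product at 10 nM will probably be lost within minutes to tens of minutes, as a rough estimate, whereas the plasmid can support expression for hours. Moderately faster initiation cannot make up that difference, and the loss falls entirely on T7Max.

To compare the promoters, put both in the same plasmid backbone, or use matched PCR products protected with GamS or Chi-site decoy DNA.

As designed, expect the classic T7 plasmid to give much higher end-point fluorescence, with the T7Max product possibly close to the blank, even if T7Max is the better promoter.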